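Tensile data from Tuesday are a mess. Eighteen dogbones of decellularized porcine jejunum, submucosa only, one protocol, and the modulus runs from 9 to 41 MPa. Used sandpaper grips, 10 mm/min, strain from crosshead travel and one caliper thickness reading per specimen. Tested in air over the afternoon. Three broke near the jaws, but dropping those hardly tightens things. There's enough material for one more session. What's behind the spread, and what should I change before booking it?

Drying is the likeliest cause, followed by thickness error, since calipers crush tissue this thin. Before booking, plot modulus against test order, where a rise suggests drying. Then compare stiffness per unit width. If that tightens the spread, suspect thickness. Also check whether you mixed the sheet's smooth and wrinkled regions, since smooth tissue can be several times stiffer, depending on the detergent.

Next time, keep specimens in PBS and test in a bath, or immediately after removal. Average five wet thickness readings, taken optically or with a low-force gauge. Cut everything along the gut axis, because submucosa is stiffer lengthwise and mixed orientations add real scatter. Keep each dogbone within one region and analyze the regions separately.

Crosshead travel includes grip slip, so film ink dots for strain. Use a consistent small preload, ten preconditioning cycles and the same linear fitting range. Rehearse on offcuts, and if thickness remains unreliable, report stiffness in N/mm.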